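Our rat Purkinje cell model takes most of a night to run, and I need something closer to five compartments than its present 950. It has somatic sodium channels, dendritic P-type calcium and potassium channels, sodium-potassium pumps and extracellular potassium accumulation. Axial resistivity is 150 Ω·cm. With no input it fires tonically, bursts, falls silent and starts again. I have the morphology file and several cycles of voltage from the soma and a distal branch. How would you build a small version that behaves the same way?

I would use one compartment for the soma, three for the tree, and one to hold them apart. A standard collapse conserves axial resistance but leaves a short dendrite. In a cell like yours, that tends to remove tonic firing, probably because somatic activity immediately overcomes the potassium current restraining dendritic calcium spikes. Neither area correction nor additional load restores the separation.

1. Copy the soma unchanged.
2. Divide the tree into proximal, middle and distal groups. From the branch radii rᵢ and lengths lᵢ, give each group one cylinder with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ.
3. Put a thin coupler between the soma and the proximal cylinder, with all the dendritic active and passive properties. Try a diameter of 3 µm and a length of 400 µm. These two inner compartments take smooth-dendrite capacitance, and the remaining two take the spiny value.
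4. Set C = full dendritic area / area of all four cylinders. Scale their capacitance, calcium shell depth, and densities of channels, pumps and exchangers up by C.
5. Sweep coupler length at 150 Ω·cm, with a fresh C for each geometry. This is the decisive step. Higher resistivity generally needs less length, so you may finish below the starting value. A cell that bursts straight out of silence needs a longer coupler. One that never bursts could need either a longer or a shorter one. Accept only dimensions that preserve the entire cycle.
6. Match tonic duration through the potassium accumulation coefficient. Begin with the original divided by C, and be ready to lower it by up to about a third. Do not multiply it by C, since faster accumulation ends tonic firing sooner.
7. Overlay both recording sites. Each burst should have one calcium spike, and tonic firing should have none.
8. Gradually block the pumps in both versions. A pump-driven cycle should become continuous bursting, then depolarization block.

Support for this design is qualitative and comes from a single hand-tuned model, so trust your overlays over my dimensions. Test synaptic responses separately before using this artificial geometry in a circuit.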